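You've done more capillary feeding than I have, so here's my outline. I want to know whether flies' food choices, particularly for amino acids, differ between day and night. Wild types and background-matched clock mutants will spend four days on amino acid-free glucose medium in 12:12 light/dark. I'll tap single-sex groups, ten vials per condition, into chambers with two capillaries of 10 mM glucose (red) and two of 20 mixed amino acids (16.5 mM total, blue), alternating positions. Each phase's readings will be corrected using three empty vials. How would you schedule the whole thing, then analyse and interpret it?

The schedule depends mainly on how little nourishment the capillaries offer. Glucose at 10 mM supplies 1.8 µg per microlitre, roughly a thirtieth of a usual 5% sugar diet. That is workable for a short choice test, but flies kept through consecutive phases would be much hungrier in the second. Day and night should therefore use fresh cohorts with equal time in the chamber.

Evaporation can rival intake and vary with the lights, but phase-matched empty vials address this, provided they carry both solutions in the same humidified enclosure. Dye is also tied to food identity, and colour is visible only by day. At low dye concentrations, this is unlikely to outweigh appetite in amino acid-deprived flies, and swapping colours in half the vials removes the ambiguity.

The outline is workable on that basis. Entrain age-matched flies at constant temperature, keeping males, virgin females and mated females separate, since mating strongly increases amino acid appetite. Stagger the diet transfers so that every cohort receives four days of deprivation. Load day cohorts at lights-on and night cohorts just before lights-off, reading each at the start and after 12 hours, with dim far-red light for any dark handling. Subtract the matching mean blank loss for each solution, sum each capillary pair, and divide by fly number, recording deaths. With the vial as the unit, analyse amino acid intake, glucose intake and the amino acid fraction of total intake against phase, genotype and sex or mating status. A changed fraction indicates altered choice, whereas proportional changes in both foods indicate altered overall feeding. A wild-type difference that shrinks in mutants, tested as a phase-by-genotype interaction, supports clock involvement, while one shared by both suggests a direct response to light. Calling the rhythm circadian would additionally require persistence in constant darkness.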